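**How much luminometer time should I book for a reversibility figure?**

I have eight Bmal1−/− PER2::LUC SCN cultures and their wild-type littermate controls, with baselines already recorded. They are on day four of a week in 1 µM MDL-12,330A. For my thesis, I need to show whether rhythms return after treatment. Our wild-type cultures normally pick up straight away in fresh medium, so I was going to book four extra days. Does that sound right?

**Best answer**

Book about two weeks, and prepare medium for two changes. Your wild-type experience is a poor guide here. Knockout slices rely on coupling for their rhythms, and after long exposure to this inhibitor they generally stay silent until the medium has been replaced a second time. Four days would probably give you a figure wrongly suggesting irreversibility.

Put each insert in a new dish with 1.2 mL warm, drug-free medium plus 0.1 mM luciferin, seal, and record at 36 °C. After three to seven days, do it all again, then collect at least another week. Don't assume that rinsing more on the first day will do instead, because that is untested.

Your littermate and vehicle controls get both changes too. Keep some knockouts in renewed drug at each change as a handling control. On detrended traces, count only repeated peaks with intervals resembling that culture's baseline, however irregular.

The supporting evidence is slim and the ideal gap is unsettled, so show the fraction recovered after each change separately.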